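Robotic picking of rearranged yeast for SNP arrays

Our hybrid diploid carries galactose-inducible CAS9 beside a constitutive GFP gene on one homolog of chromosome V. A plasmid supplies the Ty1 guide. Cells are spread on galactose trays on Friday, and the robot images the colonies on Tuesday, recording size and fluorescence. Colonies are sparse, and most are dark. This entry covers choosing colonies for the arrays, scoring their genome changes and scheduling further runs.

CAS9 sits on only one homolog, so a single loss of heterozygosity (LOH) or chromosome loss can remove it together with GFP. Cutting at Ty1 makes such events hundreds of times more frequent, or more. A dark colony thus probably descends from a cell that was damaged, shed the nuclease and stopped changing.

1. Set the robot to pick dark and green colonies alike, and check CAS9 by PCR. A fluorescence filter would reject most of the rearranged clones.
2. Order arrays assuming about three alterations per clone, not counting aneuploidy. Days on the trays give about the same yield as hours of induction, because cells that go on cutting seldom survive.
3. Schedule new runs as two to four hours in galactose, followed by glucose trays. Most cells survive this treatment. Galactose trays need about a thousandfold larger inoculum.
4. Cure the guide plasmid before growing cells for DNA. Glucose does not fully silence any remaining CAS9.
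5. Enter the event that eliminated CAS9 in its own column. The trays selected it, so pooling it with other events would exaggerate that region's instability.
6. Score a terminal deletion with a matching terminal duplication as one candidate rearrangement, since one translocation can produce both. Confirm it by chromosome gel or long reads, which also reveal balanced events that arrays miss.
7. Check that nearly all deletion and duplication boundaries fall at targeted repeats. LOH boundaries will mostly lie elsewhere, which alone is no evidence of off-target cutting.
8. Calculate rates only for pulsed runs, dividing events by clones and assuming one division. Lingering Cas9 makes this approximate. On galactose trays, the duration of cutting is unknown.
9. Sequence a small batch before filling whole plates. These expectations have a narrow basis, and another guide, another background or extra CAS9 copies could shift them. They do not apply to haploids.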